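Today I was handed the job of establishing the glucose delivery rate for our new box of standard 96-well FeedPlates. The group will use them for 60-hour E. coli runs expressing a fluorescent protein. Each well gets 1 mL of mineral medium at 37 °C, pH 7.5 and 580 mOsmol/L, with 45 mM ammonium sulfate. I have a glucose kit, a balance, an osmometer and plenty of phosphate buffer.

My first thought is to adjust the buffer to 580 mOsmol/L, since osmosis drives release. But our recipe supplies 90 mM ammonium, well past the roughly 20 mM at which this matrix's measurable output bottoms out at half. I would be handing everyone a number twice too large. The explanation may be a reaction between ammonia and concentrated glucose in the silicone, though I needn't settle that to calibrate properly.

So I'll make up the real medium and leave out only the cells. I'll assay three separate wells at 4, 12, 24, 36, 48 and 60 hours, and use the balance to correct the volumes for evaporation.

Then I'll fit m = v × t + m0 to glucose mass over time, keeping m0 for the early burst and dropping anything above about 13 mg. I expect a rate near 0.1 mg/h and a burst near 1 mg, but I'll report what I measure.

I'll label the result with both medium and plate type. It wouldn't apply to the high-release silicone, which hardly responds to ammonium, pH or osmolality.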